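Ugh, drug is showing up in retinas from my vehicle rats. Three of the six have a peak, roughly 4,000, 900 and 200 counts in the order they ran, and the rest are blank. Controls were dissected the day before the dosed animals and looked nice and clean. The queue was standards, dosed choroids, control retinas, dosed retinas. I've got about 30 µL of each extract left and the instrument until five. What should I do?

This looks like autosampler carryover from the dosed choroids. The peaks fall about 4.5-fold each time, right after what are probably your strongest samples, and dissecting the controls a day earlier argues against contamination at necropsy.

Before using any extract, flush the needle and column with strong solvent and run blanks until they are clean. Then inject a low standard, a blank and the three suspect controls in reverse order, followed by QCs. Use low-volume inserts and about 5 µL if your method allows, so you keep a second attempt. Finish with your highest choroid and three blanks.

If the controls are now clean and the peaks reappear in those final blanks, you have confirmed carryover. Lengthen the needle wash, trying equal parts water, acetonitrile, methanol and isopropanol with 0.1% formic acid. If that fails, extend the gradient's high-organic hold and have the rotor seal checked.

If the same controls keep their peaks between clean blanks, the drug is in the vials. Re-extract any remaining homogenate with fresh reagents and a process blank, or report those controls as contaminated.

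Save time before five to reinject the dosed retinas with standards and QCs, especially any low ones that followed high ones. Put choroids last, diluted and separated by blanks, and keep both runs on record.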